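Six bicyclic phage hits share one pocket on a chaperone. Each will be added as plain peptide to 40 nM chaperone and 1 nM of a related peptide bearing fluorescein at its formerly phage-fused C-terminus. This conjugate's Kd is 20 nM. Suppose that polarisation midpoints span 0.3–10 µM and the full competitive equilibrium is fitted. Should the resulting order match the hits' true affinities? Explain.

Model answer. The assay relies on one labelled construct, and labels can disrupt native contacts. Fluorescent tags, for example, probably impair assembly of one form of the enzyme CaMKII. Likewise, fluorescein at an end that tolerated phage can shift a peptide from nanomolar to micromolar, so one conjugate never justifies dropping a hit.

To scramble a ranking, though, dye must penalise the candidates themselves, and these compete unlabelled. Any harm to the tracer is already included in its own Kd. About two-thirds starts bound, within the suitable 50–80%, and the midpoints lie well above the chaperone concentration. Expect the true order, within experimental scatter, and rank directly by fitted Ki.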